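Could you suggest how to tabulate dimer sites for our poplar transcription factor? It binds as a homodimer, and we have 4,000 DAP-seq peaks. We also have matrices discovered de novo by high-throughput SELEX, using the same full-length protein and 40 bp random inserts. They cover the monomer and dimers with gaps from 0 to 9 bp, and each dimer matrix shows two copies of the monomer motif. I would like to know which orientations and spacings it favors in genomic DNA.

Counting pairs of consensus matches should suffice. That approach fails when tight packing, usually at gaps of about 0–1 bp, makes one subunit prefer different bases, so its half-site escapes the search. Your dimer matrices were learned freely from the same full-length protein, and both halves match the monomer even at the tightest spacing. The consensus therefore describes the sites you want to count.

Take equal-width windows around the peak summits and locate monomer matches on both strands. Classify each pair as direct, inverted or everted, and record its gap, keeping one definition of the half-site boundaries throughout.

Next, build a background that preserves monomer abundance, for example by repeatedly randomizing the positions and strands of the matches within each window. This matters because peaks rich in single sites contain many pairs by chance. For each orientation and gap, divide the observed count by the mean background count.

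Report the enriched arrangements with their counts and ratios, and confirm dimer binding to the leading ones by gel shift against a single-site probe.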